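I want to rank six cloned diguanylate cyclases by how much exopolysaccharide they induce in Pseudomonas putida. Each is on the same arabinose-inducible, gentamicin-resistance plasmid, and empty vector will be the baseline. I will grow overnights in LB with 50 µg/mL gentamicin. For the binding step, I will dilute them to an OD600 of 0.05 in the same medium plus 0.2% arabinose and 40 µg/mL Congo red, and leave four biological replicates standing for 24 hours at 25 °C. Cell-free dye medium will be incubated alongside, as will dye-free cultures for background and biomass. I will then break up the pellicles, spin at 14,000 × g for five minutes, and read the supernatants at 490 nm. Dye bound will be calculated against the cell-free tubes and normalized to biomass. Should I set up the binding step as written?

My calculation counts any Congo red missing from the supernatant as bound to polysaccharide, so I need the rest of the dye to stay dissolved through a day of standing and a hard spin. Adsorption to the tubes and fading should be similar in the cell-free controls. The dye-free cultures cover bacterial pigments, and empty vector covers ordinary binding to cells.

Could anything in the medium bring the dye down? Arabinose is uncharged, and Congo red is routinely used in broth, although salt encourages it to aggregate. Gentamicin is more troubling. It has five amino groups, several protonated at this pH, while Congo red carries two sulfonates and readily stacks on itself. I would be mixing roughly 100 µM antibiotic with 57 µM dye, giving more than enough positive charge to pair with all of it. The salt in LB will weaken that attraction, but 24 hours is ample time for an insoluble complex to form, and 14,000 × g would pellet it with the cells.

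The cell-free tubes would correct for this only if precipitation were equal everywhere. In the cultures, however, matrix competes for dye, growth shifts the pH, and the usual resistance enzyme acetylates gentamicin, reducing its charge. The reference could therefore lose more dye than a culture does, giving negative binding. Even equal losses would leave less dye available and compress the differences between strong producers. Four replicates could agree closely on a misleading ranking.

Dropping selection has its own cost, because cells that lose a burdensome cyclase plasmid may grow faster. But growth from an OD600 of 0.05 allows only about five or six doublings, so loss should be modest.

I cannot be sure how much dye would precipitate, but it is likely enough that I will change the step. I will keep gentamicin in the overnights, wash the cells, and omit it from the binding medium and all its controls. At harvest, I will plate dispersed samples with and without gentamicin to check that plasmid retention is comparable.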